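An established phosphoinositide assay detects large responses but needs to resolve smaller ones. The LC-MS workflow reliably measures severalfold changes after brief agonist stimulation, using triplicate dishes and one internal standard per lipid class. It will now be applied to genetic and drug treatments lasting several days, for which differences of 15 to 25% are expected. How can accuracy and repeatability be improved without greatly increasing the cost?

Put the effort into independent replication and normalization, because over several days, variation between cultures usually exceeds instrument error.

1. Locate the variation once by comparing six repeat injections, six extractions of pooled cells and six separate dishes. Aim for an analytical CV below 10%.
2. Use duplicate dishes on more occasions, each with matched controls, and analyze paired log ratios. If those ratios vary by 10%, about five experiments give 80% power for a 20% change. At 15%, allow about eight.
3. Normalize to PI for precision, but first confirm that each treatment leaves PI per cell stable. It can fall even in viable cells, and a 20% fall would hide a 20% PIP2 loss. If it shifts, use PC, PS or total lipid phosphate, checking their CVs in controls. If these are too noisy, report the change as undetermined and, where possible, try acute inhibition for about 30 minutes, rechecking PI.
4. Match density at harvest, serum lot and time since feeding, and quench rapidly with cold acid. Check cell size, which prolonged treatment can change. Use pools or several clones for genetic comparisons.
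5. Add internal standards from one master mix before extraction, at roughly endogenous levels. One per class is usually sufficient.
6. Measure the major acyl species individually and summed, because remodeling can mimic a change in abundance.
7. Process each comparison in one batch, in random order, injecting a pooled QC every eight samples to track drift.

Before committing, spike pooled material with an extra 20% of analyte and measure it blind. If that increase is not recovered, address extraction, linearity or integration before adding more cultures.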